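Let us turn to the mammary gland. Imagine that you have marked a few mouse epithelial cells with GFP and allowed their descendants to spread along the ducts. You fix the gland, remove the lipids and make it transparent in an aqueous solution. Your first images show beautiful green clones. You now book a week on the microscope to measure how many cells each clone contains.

Over that week, your label changes. Light bleaches GFP, and time at room temperature dims it even with the shutter closed. Late clones can therefore look smaller, however carefully you set the laser.

So we add EDTP, sold as Quadrol, at one percent by weight. Write down that final P, because this isn't EDTA. Expect a moderately brighter sample that fades more slowly.

Remember three places. It goes in the matching solution, whose refractive index you recheck and which you change daily, in darkness at 25 °C, until the gland is transparent. It goes in the two percent agarose, which you set at 4 °C. And it goes in the bath, so that it stays in the tissue.

You still need low exposure. The mechanism is unknown, and the long-term evidence is mainly descriptive, so rehearse on spare pieces with and without it, including a control at equal pH. Let them equilibrate, subtract background, and divide the last reading by the first. Check their size, too. When the real scan finishes, revisit your opening field.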